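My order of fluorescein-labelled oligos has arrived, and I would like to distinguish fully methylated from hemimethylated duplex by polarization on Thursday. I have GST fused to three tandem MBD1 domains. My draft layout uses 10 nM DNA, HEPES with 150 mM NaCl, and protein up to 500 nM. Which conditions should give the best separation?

Start at 400 mM NaCl with 1.5 µM protein. At 150 mM, this construct binds both duplexes about equally, probably through electrostatic contacts multiplied by its extra domains. Salt suppresses those contacts but also lowers affinity, so your 500 nM ceiling is too low. Competitor DNA remains an untested alternative.

Findings differ among labs, so titrate both duplexes to several micromolar protein across 150 to at least 400 mM NaCl. Choose a salt level giving well-separated dissociation constants while fully methylated DNA still nears saturation, then use protein near √(Kweak × Ktight).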